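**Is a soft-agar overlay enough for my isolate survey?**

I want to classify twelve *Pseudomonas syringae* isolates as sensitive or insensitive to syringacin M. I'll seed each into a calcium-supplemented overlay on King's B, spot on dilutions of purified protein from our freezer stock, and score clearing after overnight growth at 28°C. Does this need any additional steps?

**Best answer:** Your overlay is the right assay as it stands.

The case that needs extra handling is competition against a living producer. When DC3000 and pv. lachrymans-8 share a filter disc, suppression by syringacin M shows up after drying and regrowth, while undried cultures miss it. Poor release from the producer is the probable obstacle, although that explanation remains unproven.

You are spotting purified protein, which inhibits sensitive strains in ordinary overlays without any drying treatment. That holds whichever explanation of the co-culture behavior is correct.

Pour the lawns at a consistent cell density, and keep calcium the same throughout, since it enhances the protein's activity. Include a buffer-only spot on every plate and a lawn of a known sensitive strain, such as lachrymans-8, to show that your stock is active. Record the most dilute spot that inhibits each isolate.

Go ahead with the overnight incubation, and call an isolate sensitive when the protein inhibits its lawn and the buffer does not.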